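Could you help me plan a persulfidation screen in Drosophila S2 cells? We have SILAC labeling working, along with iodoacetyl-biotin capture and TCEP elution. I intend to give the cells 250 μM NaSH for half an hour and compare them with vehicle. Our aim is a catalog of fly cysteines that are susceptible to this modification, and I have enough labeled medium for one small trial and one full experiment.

For a catalog of susceptible sites, make polysulfide your main treatment. It reacts directly with reduced thiols, which sulfide cannot do. A half hour of NaSH may lift virtually nothing above baseline, although Na₂S₄ or several hours of GYY4137 can lift most quantified sites.

That expectation rests on limited evidence from one human line, and experience elsewhere is mixed. Other cells can show clear gains in total persulfidation after 1 to 24 hours with sulfide salts. The explanation has not been tested, so let your S2 cells decide.

1. Spend the small trial on your NaSH condition and on 200 μM Na₂S₄ for 30 minutes, each paired with vehicle.
2. Keep only eluted peptides containing cysteine. Divide their ratios by the median ratio of non-cysteine peptides in the unenriched input, because centering the eluate would hide a widespread increase.
3. If Na₂S₄ shifts the distribution, proceed with it. If both treatments are flat, inspect the stocks, capture, and normalization.
4. Run four replicates with label swaps. Accept sites quantified in at least three that rise 1.3-fold or more, with p ≤ 0.05 in a one-sample t-test of log ratios.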